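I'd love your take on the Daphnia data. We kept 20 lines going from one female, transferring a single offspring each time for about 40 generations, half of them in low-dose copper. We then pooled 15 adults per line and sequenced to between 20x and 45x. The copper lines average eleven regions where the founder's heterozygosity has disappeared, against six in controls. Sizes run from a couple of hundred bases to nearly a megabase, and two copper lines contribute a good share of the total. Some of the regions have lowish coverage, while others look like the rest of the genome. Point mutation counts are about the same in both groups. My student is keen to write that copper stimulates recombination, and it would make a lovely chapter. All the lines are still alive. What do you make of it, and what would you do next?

It's a promising lead, but it doesn't yet show that copper stimulates recombination. Heterozygosity also disappears through deletion or missed alleles, and the excess may rest on two lines.

I'd first classify every region, blind to treatment, using depth normalised to the line's average and to the same region in other lines. Normal depth with clean allele loss across many consecutive SNPs suggests gene conversion or, if it reaches a chromosome end, crossing over or break-induced replication. Half depth suggests a deletion. Leave tracts with only a few SNPs uncounted until confirmed, even at normal depth, because neighbouring SNPs can share alignment errors. Short, patchy tracts in repeats are suspect, and identical tracts across lines suggest mapping problems or founder variation. Downsample everything to 20x to check that coverage isn't driving the counts.

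Then compare each class using lines as replicates, ten against ten, with a permutation test or negative binomial model. Show the result with and without the two high lines, keeping them in the main analysis. Check whether their tracts cluster, since one large event can fragment into many calls. Similar point mutation counts don't settle the mechanism.

Since the lines are alive, freeze animals now and test a dozen or so representative regions in individuals, using Sanger sequencing for genotype and digital PCR or qPCR for copy number. Include a range of SNP counts to gauge how many a reliable call needs in your data. If a copy-neutral excess survives, your student has a case. Otherwise, the rate and spectrum of heterozygosity loss under copper still makes a good chapter.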